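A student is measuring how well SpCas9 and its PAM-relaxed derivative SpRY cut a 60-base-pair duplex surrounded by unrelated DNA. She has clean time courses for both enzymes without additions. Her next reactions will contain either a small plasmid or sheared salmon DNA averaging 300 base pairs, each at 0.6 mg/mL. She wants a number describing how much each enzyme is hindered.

Start with what the gel records. If a fraction A of the target is cleavable during the assay and reacts with rate constant k, then dY/dt = k(A − Y), giving Y = A(1 − exp(−kt)). Competitor can reduce either parameter. Dividing by the plateau cancels A, so she needs two numbers from unnormalized curves.

Matching mass fixes only the base-pair concentration, here about 0.9 mM. Her fragments also supply 2 × 0.9 mM/300, or 6 µM, of ends, along with greater sequence diversity. Whether either explains their stronger inhibition is unknown. Relative to plasmid, she should expect wild-type A to collapse with little further change in k, and SpRY product may vanish. As A approaches zero, k becomes unmeasurable.

She must therefore measure both parameters for each DNA at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, adding enzyme last and sampling from seconds to two hours. She should compare enzymes where both yield product, add a second exponential only if resolved, and give detection limits for flat curves.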